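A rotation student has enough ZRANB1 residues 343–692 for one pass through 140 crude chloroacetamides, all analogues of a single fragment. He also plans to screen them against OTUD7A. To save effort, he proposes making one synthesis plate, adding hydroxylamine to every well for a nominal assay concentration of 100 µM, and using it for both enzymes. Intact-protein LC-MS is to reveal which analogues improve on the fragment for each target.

**1. Which part of the proposal puts his limited protein at risk?**

The risk lies in quenching the whole plate. This ZRANB1 construct loses its MS signal with hydroxylamine-quenched chloroacetamide libraries, so he would spend his supply without getting a usable ranking. OTUD7A retains its signal despite belonging to the same family. The basis for this is what is seen in working screens, without a controlled comparison behind it. The quench might destabilise ZRANB1 or obscure its detection, and withholding it solves the problem either way.

**2. How should he prepare and run the library?**

For each analogue, he mixes 20 µL of a 10 mM DMSO solution of amine with 20 µL of DMSO containing N-(chloroacetoxy)succinimide at 2 equivalents and diisopropylethylamine at 3 equivalents. The plate also carries the parent fragment, DMSO-only wells and reagent-only wells. After 1 hour he checks conversion by LC-MS. He then divides the material between two plates and adds hydroxylamine only to the one for OTUD7A.

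Each enzyme, at 0.5 µM, is incubated with 50 µM library in 25 mM HEPES pH 7.5 and 50 mM NaCl. Intact-protein LC-MS follows after 24 hours at 4 °C.

**3. Suppose an analogue labels ZRANB1 more heavily than OTUD7A. Is that grounds for choosing it?**

No, because the two percentages are not comparable. The ZRANB1 wells still contain activated ester, which can acylate protein amines and may push apparent labelling upwards. The reagent-only wells reveal modification that needs no library compound. The fair reference for an analogue is its parent fragment, measured on the same protein under the same treatment.

He should therefore draw up two shortlists, one from unquenched ZRANB1 and one from quenched OTUD7A, strike out every compound that labels more than once, and purify and retest those that beat the parent.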